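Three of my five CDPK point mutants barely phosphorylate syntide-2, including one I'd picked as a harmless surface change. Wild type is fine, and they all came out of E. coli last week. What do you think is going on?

I suspect the three preps contain less intact, folded kinase than you think, especially with the surface mutant failing too. CDPKs carry their EF hands at the C terminus, so an N-terminal tag also recovers truncated products that calcium cannot activate. Aggregation, or chelator carried over unevenly between preps, could look similar.

Next most likely is an unintended mutation or a clone mix-up, so get whole-plasmid sequences, particularly if those three share a template. The effects could also be real, since a surface residue can contact the calcium-binding domain or substrate.

Spin all six proteins hard for ten minutes and compare the supernatants on a Coomassie gel. Reassay equal amounts of full-length protein with 10 mM magnesium and either 0.5 mM calcium in excess of any chelator or 2 mM EGTA. Also mix each weak prep with wild type. If wild-type activity falls, something inhibitory has carried over, and desalting should help. Check autophosphorylation too, because a normal level points toward a substrate recognition defect.

If protein is degraded or lost on spinning, remake it from fresh transformants alongside wild type, inducing overnight at 16 to 18 °C. If intact, sequence-verified mutants fail again, test them in the isolated kinase domain without the autoinhibitory junction. Restored activity indicates faulty calcium activation, while continued inactivity indicates impaired catalysis or folding in that construct. A fusion partner such as GST may exaggerate a mutant's defect while sparing wild type, so compare both under a second tag, and ideally untagged, before calling a residue required.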